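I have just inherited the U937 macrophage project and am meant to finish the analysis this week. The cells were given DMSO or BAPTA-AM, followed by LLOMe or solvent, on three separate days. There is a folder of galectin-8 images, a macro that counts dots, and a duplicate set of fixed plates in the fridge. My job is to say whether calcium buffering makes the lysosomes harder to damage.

Would I still see a damaged lysosome after chelation? Galectin-8 recruitment can rely on escaping Ca²⁺, so fewer dots might conceal equal or worse injury. That isn't established for LLOMe, so I'll co-stain the duplicates for both galectins.

Galectin-3 still arrives under chelation and will be my damage measure. I'll segment it independently, subtract each arm's solvent mean from its LLOMe mean per cell, and compare arms by day. Galectin-8 gets its own plot as a response. Since galectin-3 mainly catches extensive damage, I'll need dextran release to assess small holes or confirm apparent protection.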